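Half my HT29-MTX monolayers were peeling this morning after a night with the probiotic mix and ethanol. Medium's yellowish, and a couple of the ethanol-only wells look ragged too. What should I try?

Most likely the bacteria overgrew and acidified the medium, on top of an ethanol dose that's already too harsh. Cut the inoculum ten- to a hundredfold, add 25 mM HEPES, and pretreat for three to four hours before washing. Titrate ethanol separately, say 1, 2.5 and 5% for one to four hours, premixed into medium.

Before discarding this plate, compare pH and appearance across the groups. Acid only in the probiotic wells points to overgrowth. Cloudy ethanol-only wells suggest contamination, so streak some medium. If untreated wells are also yellow or lifting, the cultures are probably underfed or too old, so feed daily, use them earlier and coat with collagen.

Pipette gently down the wall, as the mucus can drag the sheet off. If you need overnight exposure, use neutralised, filtered supernatant.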